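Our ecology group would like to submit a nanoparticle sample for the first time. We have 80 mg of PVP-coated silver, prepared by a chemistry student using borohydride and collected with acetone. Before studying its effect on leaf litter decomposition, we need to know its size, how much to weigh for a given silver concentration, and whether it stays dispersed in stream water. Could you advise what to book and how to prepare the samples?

I would book TEM for particle size, ICP-OES after acid digestion for silver content, and DLS with UV-visible spectroscopy for stability in stream water. About 20 mg should cover everything. First check that the powder redisperses, since drying can cause permanent clumping. Soak 2 mg in 2 mL of deionized water, then bath sonicate for 10 minutes, keeping it cool. On dilution, it should be clear yellow, with an absorbance peak near 400 nm. If it stays gray or settles, ask the student for a fresh batch, washed but kept in water.

For TEM, submit some of that dispersion and request measurements of at least 200 particles. Expect DLS to give a larger size, because it includes the coating and emphasizes clumps.

For ICP, submit three accurately weighed portions of about 3 mg for nitric acid digestion. Request boron and sodium too, because borohydride leaves sodium borate, which acetone can precipitate with the particles. PVP and salt can make up much of the weight, so divide the silver you need by the measured fraction. At 40% silver, for example, 1 mg of silver requires 2.5 mg of powder. Flame AA works equally well for silver if it is cheaper, but burning off the PVP and weighing the residue (TGA) would count any borate as silver.

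For stability, bring 250 mL of fresh stream water, filtered at 0.2 µm and chilled, with its pH and conductivity. Request readings at 0, 1, 24 and 48 hours and at your longest interval between water changes, alongside particles in deionized water and a stream water blank. About 5 mg/L silver is a reasonable start, although lower exposure concentrations may aggregate more slowly and dissolve proportionally more. Include water in which leaves have soaked, because leachate changes stability. Growing size and a broadening peak indicate aggregation, while fading alone can mean settling or dissolution.

I would also add ultrafiltration with ICP-MS to measure dissolved silver, which often drives microbial toxicity. Store the remaining powder dry and dark, and plan for silver nitrate and PVP-only controls, plus a matching borate control if boron is substantial. Total up your dosing needs now, including water changes, since a second batch would need its own characterization.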